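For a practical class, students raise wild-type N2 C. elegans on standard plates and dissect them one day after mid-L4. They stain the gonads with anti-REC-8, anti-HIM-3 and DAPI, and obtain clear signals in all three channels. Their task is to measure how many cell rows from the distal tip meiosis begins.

Question 1. When can HIM-3 miss meiotic entry?

Answer. It can do so when losing RNA regulators removes its signal although meiosis begins, as in gld-1 gls-1.

Question 2. Does that concern apply here?

Answer. It does not. These animals are wild type and show HIM-3 staining, so the usual panel is adequate.

Question 3. How should the students proceed?

Answer. They should count rows from the distal tip to where nucleoplasmic REC-8 falls and chromosomal HIM-3 and crescent-shaped nuclei appear, then report the mean and spread across gonads.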